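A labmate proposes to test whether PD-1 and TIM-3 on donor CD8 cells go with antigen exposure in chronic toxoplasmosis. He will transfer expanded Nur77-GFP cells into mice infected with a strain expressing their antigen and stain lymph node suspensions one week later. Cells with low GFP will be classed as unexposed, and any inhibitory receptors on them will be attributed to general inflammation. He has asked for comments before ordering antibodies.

The "unexposed" class is the weak point. Day-seven GFP fails to distinguish hosts with and without the antigen in at least one mouse model of chronic Toxoplasma, even though about five times as many expanded donor cells fully dilute a division dye when antigen is present. He could therefore credit inflammation for receptors on cells that have responded to antigen.

He should label the congenically marked donors with CellTrace Violet and add mice infected at the same time with the parental strain. On day seven, he should compare the fully diluted fraction between infections, one node type at a time. Inguinal cells are no shortcut to an unexposed sample, because they are about as often fully diluted as deep cervical cells.

A clear excess establishes recognition somewhere in the host. It does not certify each divided cell, since roughly a tenth dilute fully without antigen. I recommend dropping the GFP classes and comparing PD-1 and TIM-3 between the two infections, with dilution confirming that recognition occurred.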